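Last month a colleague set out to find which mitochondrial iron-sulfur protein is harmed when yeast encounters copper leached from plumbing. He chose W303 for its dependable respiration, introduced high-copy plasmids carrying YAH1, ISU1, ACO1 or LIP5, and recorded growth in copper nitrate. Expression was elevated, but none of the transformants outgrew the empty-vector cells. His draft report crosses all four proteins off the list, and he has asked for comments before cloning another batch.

Choosing the strain with the fittest mitochondria is customary, but it can make a real target look irrelevant. Extra ferredoxin protects Hap1-defective BY4741 against copper, yet the benefit disappears when Hap1 works, as it does in W303. Spare capacity may be the reason. These four candidates therefore remain open, and I recommend the following.

1. Move the constructs into BY4741. This is the change that matters most. Do not weaken the host further, since losing methionine sulfoxide reductases can erase protection and deleting SOD2 can reverse it.
2. Express the genes from pCM190 without doxycycline, in yeast nitrogen base with 2% glucose and the required supplements. Cluster assembly is essential on glucose, so respiratory medium is unnecessary.
3. Adjust copper nitrate until vector controls are distinctly slowed but still dividing, starting around 0.6–1.1 mM.
4. Inoculate exponential cells at OD600 0.1 and monitor treated and untreated cultures at 30°C on at least three separate occasions.
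5. Compute ln(2)/doubling time, subtract the vector value, and also divide the improvement by fold overexpression from qRT-PCR.
6. Challenge partial loss-of-function alleles of hits and important negatives with a dose the wild type barely notices. This can reveal a target even in W303, and it is the better route if he must keep that strain.
7. Restore HAP1 to measure background dependence, without discarding hits whose protection vanishes.
8. Test for damage, because neighbors such as Isu1 can help without being targets. Preload cells with iron-55, remove the label, incubate with or without copper, and count the immunoprecipitated protein's label, checking protein recovery.
9. Confirm that the extra protein restores an essential downstream process, such as Rli1-dependent export of ribosomal subunits.

Support for the host effect is limited to ferredoxin and copper, and its mechanism is unproven. Running his existing W303 transformants alongside the new ones will let him check it himself.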